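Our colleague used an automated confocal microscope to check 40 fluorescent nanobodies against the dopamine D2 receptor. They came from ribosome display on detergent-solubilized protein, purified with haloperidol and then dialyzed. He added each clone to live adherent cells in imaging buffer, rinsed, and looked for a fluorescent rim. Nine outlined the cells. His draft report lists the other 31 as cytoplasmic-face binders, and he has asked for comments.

The images support nine surface binders but do not locate the other epitopes. A nanobody selected on apparently empty receptor can still require a drug to bind cells, for instance by contacting both drug and pocket. In plain imaging buffer, it would look just like a cytoplasmic-face binder.

He should reimage all 40 with vehicle, haloperidol, an agonist, and two antagonists of differing size and substitution. If plate space is short, he should keep vehicle and haloperidol, since even a close relative may fail to support binding.

He should pretreat chilled cells with 10 µM compound for half an hour, then add an equal volume of nanobody for an hour at 250 nM final. Both the rinses and the imaging buffer must retain saturating compound, usually 5 µM and at least about 100 times Kd. He should measure rims on cells positive for a separate surface tag and compare them with identically treated receptor-negative cells.

Newly positive clones need titration with and without their drug. Persistent negatives need permeabilized staining before receiving any label.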